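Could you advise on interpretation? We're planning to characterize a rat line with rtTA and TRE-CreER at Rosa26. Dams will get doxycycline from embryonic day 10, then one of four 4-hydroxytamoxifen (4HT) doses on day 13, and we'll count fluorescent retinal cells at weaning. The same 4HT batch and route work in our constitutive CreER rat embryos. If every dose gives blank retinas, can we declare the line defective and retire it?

I wouldn't suspect the 4HT, since it works in your other embryos. What concerns me is that all four groups share a long stretch of development with the inducible promoter switched off. Disuse at that stage can leave a promoter unresponsive, probably through epigenetic silencing, and varying a later step won't reveal this.

If your Tet promoter lapses before day 10, there will be little CreER for any dose to activate. Four blank groups would then reflect one scheduling choice, and you might discard a sound line.

In mouse retina, this arrangement needs doxycycline from days 2–4, although 4HT isn't given until days 10–12. Starts after about day 5 yield few or no cells even at high doses. Rats develop on a different timetable, so treat this as a suspicion to test. Before retiring anything, compare starts at conception, day 3 and day 10, trying 1 mg/mL in water until day 14. Hold 4HT constant and include doxycycline-only litters. If timing is the trouble, the earlier starts should label. In that case keep the line, and titrate 4HT using an early start with low background.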